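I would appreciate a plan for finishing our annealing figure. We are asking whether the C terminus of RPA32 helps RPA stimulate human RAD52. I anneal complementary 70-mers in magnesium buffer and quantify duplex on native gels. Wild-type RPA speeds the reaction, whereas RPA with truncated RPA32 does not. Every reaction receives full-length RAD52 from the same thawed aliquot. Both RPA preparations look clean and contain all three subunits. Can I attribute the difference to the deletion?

Yes, provided the ordinary controls hold. Deletion comparisons become tricky when they involve separate RAD52 preparations, which can contain different proportions of open and closed rings. Closed rings can bind DNA less tightly and fail to respond to RPA. Reports of this mixture are inconsistent, so anyone comparing RAD52 variants should check their own by cation exchange and electron microscopy. Your RAD52 all comes from one aliquot, however, so its starting composition is identical across reactions, and it demonstrably responds to RPA. Go ahead with the direct comparison.

1. Measure both RPA concentrations and put the proteins in the same storage buffer. Unequal salt carryover can change annealing rates.

2. Titrate each RPA against your strands in a gel shift assay. Similar binding shows that you are adding comparable amounts of active protein.

3. Set up DNA alone, RAD52 alone, each RPA alone, and RAD52 with each RPA. These distinguish stimulation from spontaneous annealing and from effects of RPA itself.

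4. Keep your 70-mers and magnesium buffer. About 0.3 nM strands and RPA is a reasonable starting point. Titrate RAD52 upward from less than one ring per strand, because too much inhibits.

5. Collect time courses side by side, with the same temperature and order of addition. Stop samples with excess unlabeled competitor strand and deproteinize them before loading.

6. Calculate the duplex fraction in each lane and compare initial rates. Repeat on separate days, always sharing one RAD52 aliquot across conditions, and include a second preparation of each RPA.

If truncated RPA binds ssDNA normally but consistently fails to stimulate, conclude that the RPA32 C terminus is needed for stimulation under these conditions. To claim that it works by contacting RAD52, add a direct protein binding assay.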